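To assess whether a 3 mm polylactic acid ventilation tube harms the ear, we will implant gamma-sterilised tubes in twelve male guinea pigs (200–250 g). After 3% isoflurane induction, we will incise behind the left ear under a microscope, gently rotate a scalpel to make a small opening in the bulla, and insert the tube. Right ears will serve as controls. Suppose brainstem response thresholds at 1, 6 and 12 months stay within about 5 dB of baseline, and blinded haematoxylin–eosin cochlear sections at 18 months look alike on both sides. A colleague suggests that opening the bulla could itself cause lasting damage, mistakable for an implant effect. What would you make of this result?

Opening the bulla does more than admit the tube. The scalpel can shed bone chips, cause bleeding and provoke an effusion, all of which can impair sound conduction. However, a small hand-cut opening avoids drill noise and heat and need not touch the ossicles or cochlea, while blood and fluid usually clear within days to weeks. More decisively, surgical injury would make the left ear worse, and here there is no deficit to misattribute. To conceal implant toxicity, surgery would have to improve hearing by a matching amount for a year and also preserve the histology, which is implausible. Isoflurane can affect brainstem responses during exposure, but it clears quickly and reaches both ears.

Gamma irradiation, besides sterilising, cuts polylactic acid chains and can hasten hydrolysis to lactic acid. A tube this small holds roughly milligrams of polymer, released over many months beside vascular mucosa that buffers and clears lactate. Harm would require acid or fragments to accumulate enough to cause persistent inflammation or cochlear injury, and the results show no sign of that. Some grades last beyond 18 months, so the amount remaining at necropsy determines whether the whole degradation period was covered.

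Fixation, decalcification and sectioning can distort the organ of Corti, and haematoxylin and eosin will not reveal synaptic loss or reliably show scattered missing hair cells. Substantial hair cell or ganglion loss should still be visible, however, and the stable thresholds provide independent reassurance.

The result supports the conclusion that neither the tube nor the operation caused detectable lasting harm, judged by thresholds at the tested frequencies through 12 months and cochlear structure at 18 months. A sham operation would have been needed to assign blame had damage appeared, but its absence does not undermine this negative finding.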